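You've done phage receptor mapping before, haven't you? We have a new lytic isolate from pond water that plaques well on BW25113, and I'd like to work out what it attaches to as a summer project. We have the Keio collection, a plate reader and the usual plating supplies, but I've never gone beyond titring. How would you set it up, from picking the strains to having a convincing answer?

I have no bench experience of my own, but I'd screen a small Keio panel, then confirm by complementation and adsorption.

- Plaque-purify three times, then spot 5 µl tenfold dilutions on BW25113 and knockouts of ompA, ompC, ompF, lamB, fhuA, btuB, tsx, fadL, tolC, nfrA, waaC, waaF and waaG (waa may be listed as rfa).
- Look for at least 100-fold fewer plaques in three repeats. LPS mutants also have fewer porins, so interpret those cautiously. If you add more, favour sugar transferase knockouts, since precursor supply mutants such as galU may retain some receptor.
- PCR-check hits and restore the gene on a plasmid.
- Measure adsorption at 0.01 phage per cell for ten minutes, then pellet and titre the supernatant.

Losing and regaining both binding and plaquing is convincing. If nothing hits, sequence several spontaneous resistant mutants, since essential receptors such as LptD are absent from Keio.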